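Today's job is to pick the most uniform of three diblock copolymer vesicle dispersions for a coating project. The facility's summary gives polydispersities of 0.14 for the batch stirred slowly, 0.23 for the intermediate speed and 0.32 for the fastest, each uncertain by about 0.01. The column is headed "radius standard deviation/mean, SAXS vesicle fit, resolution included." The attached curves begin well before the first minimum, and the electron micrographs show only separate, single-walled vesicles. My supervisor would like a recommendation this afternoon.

My first instinct is to sort the column and take the lowest entry. Before doing so, I want to be clear about which quantity I am sorting, because "polydispersity" means several things.

Sorting goes wrong when the number is a DLS PDI. Light scattering favors large objects and says nothing about shape, so a mixture of vesicles and little spheres can score better than a tight population containing a few clumps.

The column heading settles that concern. These are X-ray radius spreads, obtained from the damping of the vesicle fringes, and they are the very quantity I need. The curves cover the relevant minimum, instrumental blurring is accounted for, and the micrographs support the model. I have no further measurement to request.

I can therefore read the entries directly as 14%, 23% and 32%, with no square root. The gaps are much larger than the stated uncertainties. I will recommend the slowly stirred batch, describe it as relatively narrow with a fitted radius spread of 14%, and describe the fastest as broad.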